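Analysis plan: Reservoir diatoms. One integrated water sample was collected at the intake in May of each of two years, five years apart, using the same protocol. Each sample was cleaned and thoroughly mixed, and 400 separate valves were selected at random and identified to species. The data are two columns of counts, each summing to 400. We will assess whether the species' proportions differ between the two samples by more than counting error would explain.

The standard test pools both samples and reshuffles individuals while retaining each total. Its weakness appears when the shuffled result is subtracted as noise from a change in biomass. Falling totals then pass into the baseline and conceal real decline. That situation calls for splitting each sample into random halves and using them as a zero-year reference.

Here both totals were set at 400 by the counting protocol, and the question concerns proportions. The totals hold no decline for the shuffle to absorb, and equal relative abundance is exactly the hypothesis to be tested. We will therefore use the ordinary permutation test on the full counts.

We will calculate Bray–Curtis dissimilarity between the samples, pool the 800 records, and reassign them at random to two groups of 400, repeating this 9,999 times. If b shuffles give a dissimilarity at least as large as the observed one, the p-value is (b + 1)/10,000. We will report it alongside each species' proportions, and interpret it as evidence about the composition of these two samples.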